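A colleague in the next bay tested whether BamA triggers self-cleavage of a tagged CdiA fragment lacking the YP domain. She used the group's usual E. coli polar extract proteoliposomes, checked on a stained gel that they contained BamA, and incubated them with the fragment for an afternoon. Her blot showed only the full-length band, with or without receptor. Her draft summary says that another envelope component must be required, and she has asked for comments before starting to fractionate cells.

Reporting a missing component would mistake an unsuitable lipid for an incomplete set of proteins. This fragment is not expected to cleave in polar extract even when BamA is perfectly sound. Extract is trusted because BamA folds barrels in it, but CdiA apparently binds BamA and then enters the bilayer without help from its gating action. Its lipid requirements are its own. Nor is extract a faithful outer membrane, since it lacks lipopolysaccharide.

Cleavage needs a saturated phosphatidylcholine with C10 to C14 chains, and the C14 lipid DMPC is the most effective. Before fractionating anything, she should repeat the experiment as follows.

1. Add 40 µl of sonicated aqueous DMPC at 20 mg/ml to 200 µl of 10 µM BamA in Tris-buffered saline, pH 8, with 0.03% dodecyl maltoside. Carry a tube without BamA through every step.
2. Leave both on ice for five minutes, dilute each with 8 ml of detergent-free buffer, and chill for 30 minutes.
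3. Spin for two hours at about 250,000 × g, take up each pellet in 200 µl, and sonicate briefly until translucent.
4. Incubate about 2.5 µM reconstituted BamA with 1 µM fragment, freshly diluted from urea, and sample across four hours. Keep the tubes at 25 °C, since DMPC melts near 24 °C.
5. Probe for the N-terminal tag and report cleaved/(cleaved + uncleaved).

She may worry that thin PC membranes will make the receptor unnecessary. Empty DMPC vesicles should yield only about a tenth cleaved, well below the seven tenths or so expected with BamA. A receptor-binding mutant should fall near that background, and a cleavage-site mutant should remain whole.

If cleavage is still weak, she should pellet the vesicles and wash them with carbonate to see whether insertion occurred. Whatever she finds, her conclusion should be limited to this fragment in membranes without lipopolysaccharide.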